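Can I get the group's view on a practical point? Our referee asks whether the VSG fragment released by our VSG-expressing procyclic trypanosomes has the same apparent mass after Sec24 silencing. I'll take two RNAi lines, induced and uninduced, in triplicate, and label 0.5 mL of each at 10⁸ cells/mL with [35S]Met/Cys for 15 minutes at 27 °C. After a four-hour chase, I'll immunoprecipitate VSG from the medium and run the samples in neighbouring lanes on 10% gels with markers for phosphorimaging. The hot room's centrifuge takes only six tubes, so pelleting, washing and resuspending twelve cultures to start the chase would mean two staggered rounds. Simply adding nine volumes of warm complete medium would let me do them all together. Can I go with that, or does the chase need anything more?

Dilution leaves the label in the culture, so we should first ask whether incorporation will continue. Nine volumes of complete medium supply a large excess of unlabelled methionine and cysteine or cystine over a typical tracer dose, which sharply lowers the specific activity. A little residual labelling might matter if we were measuring a half-time, but the referee wants a band position, and a fragment labelled slightly later should run in the same place.

Next we can check the cells. Each culture becomes 5 mL at 10⁷ cells/mL, a comfortable density for procyclics over four hours. The fragment will be more dilute, but immunoprecipitation concentrates it, and washed cells would need a similar volume to reach that density. Free label is removed in the bead washes or runs off ahead of the proteins.

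Could the shortcut affect induced and uninduced samples differently? Silenced cells may incorporate less label or export VSG more slowly, but that changes band intensity rather than mobility. They may also be more fragile and leak cellular VSG, but washing would not prevent leakage during the chase, and the extra pelleting could encourage it. Serum protein carried into the gel can distort migration, yet every sample receives the same medium and the same bead washes, and we are comparing neighbouring lanes with markers, across two lines in triplicate.

We still have to remove the cells at the end, which means two centrifuge rounds. A few minutes' difference after four hours is very unlikely to alter the fragment's size, whereas starting by dilution gives all twelve cultures essentially the same short pulse and handling.

We can be confident in the simple version. Add the nine volumes of complete medium at 27 °C to all twelve cultures and chase as planned, with nothing more added.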